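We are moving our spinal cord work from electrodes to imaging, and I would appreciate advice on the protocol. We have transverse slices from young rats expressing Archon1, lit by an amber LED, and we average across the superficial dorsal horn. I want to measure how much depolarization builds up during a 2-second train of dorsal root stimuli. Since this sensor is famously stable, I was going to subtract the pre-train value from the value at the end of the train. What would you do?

I would pair every train with a no-stimulus sweep in the same field, at the same LED setting and duration. Archon1 is famously stable in single neurons under strong red lasers, but an LED-lit tissue average can fall by several percent within seconds. Because Archon1 brightens with depolarization, that fall could hide your buildup completely.

1. Measure the decline in the unfiltered control as 100 × (F_start − F_end) / F_start, keeping the resting brightness and absolute drop with it.
2. Record unlabeled cord through the same optics. Background fading is a suspected contributor, though it remains unconfirmed.
3. Read the buildup from (F_train − F_control) / F_rest. I prefer this to an exponential fit here, since the train and its tail leave little baseline to fit.
4. Treat a second control as though it were a train. Its apparent buildup should be near zero, and real effects must exceed it.

My estimate comes from limited experience with brain slices, so use your controls to establish the size in cord.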